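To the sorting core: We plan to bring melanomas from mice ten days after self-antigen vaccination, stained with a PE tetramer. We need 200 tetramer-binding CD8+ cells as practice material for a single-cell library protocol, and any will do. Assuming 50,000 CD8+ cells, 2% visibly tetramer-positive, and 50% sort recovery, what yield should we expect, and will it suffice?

Thanks for the details. You are selecting on a signal that impaired cells may display poorly, which tends to leave the worst affected behind. In tumors like these, tetramers can miss cells that still make IFN-γ with strong peptide, probably because their receptors are too few or bind too weakly. That would matter if you used our count as the total for a functional fraction, or needed a representative sample.

It may well happen in your tubes, but it cannot change this answer. Your 2% already refers to cells that visibly stain, and you need only enough of those.

On your assumptions, expect 1,000 positive cells and about 500 recovered, comfortably above 200. Book a standard sort, and we'll collect live, single, CD8-positive, tetramer-positive cells into your plates.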